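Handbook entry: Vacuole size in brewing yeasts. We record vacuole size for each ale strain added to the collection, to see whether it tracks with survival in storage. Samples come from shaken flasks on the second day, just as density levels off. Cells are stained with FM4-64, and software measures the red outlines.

1. Start with a chase of about 3 hours in the culture's cell-free spent medium. Dye delivery slows in early stationary phase, so the log-phase 30 minutes risks outlining endosomes.
2. Pilot each strain at 3, 4 and 5 hours. The timing rests on limited laboratory-strain evidence, and pep4Δ and atg15Δ mutants often remain incompletely labelled at 3 hours.
3. Adopt the shortest chase whose rims match vacuoles in transmitted light, because software also measures dye in transit.
4. Stagger the pulses so that all strains are imaged at equal culture age.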